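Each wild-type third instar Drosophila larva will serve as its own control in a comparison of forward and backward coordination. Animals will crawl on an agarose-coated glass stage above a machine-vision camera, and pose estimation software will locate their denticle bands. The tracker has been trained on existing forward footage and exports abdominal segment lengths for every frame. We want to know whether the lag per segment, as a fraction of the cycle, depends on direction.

**Recording order.** Automated tracking cannot recover cycles that never occur, and unprovoked reversals usually end within two waves. After recording forward runs, we will blot each larva, fasten a single dental floss filament around its thorax, and trim the ends. The loop will remain for the second recording, providing the continuous stimulus that a touch lacks. Backward bouts should then run for 3–10 waves. Filming will resume after 30 seconds and last 1–2 minutes.

**Pilot.** Because tightness and success rate are undocumented, spare larvae will be used to find a tie that indents without injury and leaves the abdominal landmarks trackable.

**Endpoint.** For straight, symmetric bouts containing three or more waves, we will estimate each segment's phase relative to A7 by multitaper coherence, requiring significance. The absolute slope of unwrapped phase in degrees across segments, divided by 360, is the fractional lag. We will report the mean within-larva difference and its confidence interval.

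**Interpretation.** Direction is confounded with constriction and recording order, so conclusions will refer specifically to abdominal coordination in constriction-induced backward crawling.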